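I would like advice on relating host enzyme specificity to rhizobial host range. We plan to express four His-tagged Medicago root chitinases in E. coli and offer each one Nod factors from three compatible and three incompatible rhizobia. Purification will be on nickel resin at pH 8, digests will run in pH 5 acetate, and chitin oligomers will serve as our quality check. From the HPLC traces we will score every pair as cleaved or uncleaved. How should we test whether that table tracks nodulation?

Secure the uncleaved entries first, since false zeros would distort any association. After pH 8 extraction and a pH 5 assay, a chitinase capable of cutting Nod factors can show no cleavage and still pass your oligomer check. Medicago's MtCHIT5b can do this, yet it cleaves sulfated Sinorhizobium meliloti Nod factors with the procedure below. Would that procedure also uncover activity in your enzymes? My guess is that it is your best first bet, so compare it with your own.

1. Halve each cell pellet and purify one half as planned.
2. Sonicate the other on ice in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole, pH 7.5. Use 8 mL, with 1 mg/mL lysozyme, per 400 mL of culture.
3. Bind to 0.2 mL nickel resin, wash with 16 mL of buffer containing 20 mM imidazole, and elute in 0.3 mL containing 600 mM imidazole at pH 7.5.
4. Immediately add one eluate volume of glycerol and 0.47 eluate volumes of 500 mM sodium acetate, pH 4.0, to reach pH 7.0. Use the enzyme fresh as a precaution.
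5. Test equal amounts of both preparations in both pH 5 acetate and 25 mM potassium phosphate, pH 7.0. Each 100 µL reaction gets 0.25 µg/mL enzyme, 60 µM Nod factor, 0.5% DMSO and 10 µg/mL BSA, for 12 hours at 37 °C. Include empty-vector and chitin-oligomer controls.
6. Extract with n-butanol, dry, redissolve in 1.2 µL DMSO and run C18 HPLC in 35% acetonitrile with 40 mM ammonium acetate. Confirm products by mass spectrometry.
7. Where nothing appears, try more enzyme, other Nod factors and a known hydrolase such as MtNFH1. Some structures really do resist cleavage.

Adopt whichever change reveals products, or keep your routine if it does equally well. Compare the table with nodulation only once its zeros have survived these checks.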